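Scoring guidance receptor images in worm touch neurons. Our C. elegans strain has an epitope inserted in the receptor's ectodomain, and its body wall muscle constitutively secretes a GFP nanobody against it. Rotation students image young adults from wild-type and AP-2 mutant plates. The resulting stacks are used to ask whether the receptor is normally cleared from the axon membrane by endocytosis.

1. Compare summed punctate and diffuse GFP in wild type first. Nanobody accompanies receptor inward, and internal fluorescence can dominate despite acidification and proteolysis.
2. Check puncta against RAB-7 and AP-2, because surface clusters can resemble endosomes.
3. Record total intensity and puncta per micron separately. If endosomes dominate, expect blocked uptake to lower both, since their supply stops. Looking only for brightening would miss the defect.
4. Verify receptor expression and nanobody secretion, since losing either also dims axons.
5. Measure the effect for each receptor, because supporting evidence is limited.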